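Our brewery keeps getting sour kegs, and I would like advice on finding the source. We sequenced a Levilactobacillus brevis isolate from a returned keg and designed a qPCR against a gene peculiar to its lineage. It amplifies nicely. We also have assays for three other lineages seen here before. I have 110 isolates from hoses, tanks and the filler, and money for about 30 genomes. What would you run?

Rule an isolate out only when another lineage's assay clearly claims it. Your spoiler's closest relatives may have lost the chosen gene, so discarding negatives could hide the source.

Using known positives and negatives at equal DNA loading, fix each Ct boundary just past the early genuine signals. Put target negatives through the other assays in order of prevalence, leaving borderline results unassigned. Verify the species of unclaimed isolates and sequence them with positives from several locations, letting genomic distance identify the spoiler. Your gene's loss rate is unknown, so look for it in the matching isolates' reads.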